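Samples can go on reacting while they wait. In refrigerated respiratory syncytial virus, the surface protein F spontaneously refolds within days. An antibody recognizing both shapes still finds it, although most of the original form may have gone from the tube.

Likewise, sulfonating the pigment emodin gives products bearing one, two or three acid groups. Left in solvent, the crude mixture sheds the extra groups within hours, probably by hydrolysis. In both cases, what you measure depends on when you look.

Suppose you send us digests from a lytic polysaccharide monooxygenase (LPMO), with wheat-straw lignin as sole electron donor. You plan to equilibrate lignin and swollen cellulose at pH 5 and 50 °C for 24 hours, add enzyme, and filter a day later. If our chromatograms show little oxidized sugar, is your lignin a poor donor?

Your equilibration, like the refrigerator or the standing flask, gives the material time to change before testing. Although soluble phenolics appear to carry lignin's electrons, this warm hold can lower the yield with nothing removed, so you might reject a useful lignin. Nobody knows whether the lignin or the cellulose is responsible, and findings vary between laboratories.

Please keep lignin dry, then combine it with cellulose, buffer and enzyme in one session. Submit replicates of both fresh and held mixtures, each given 24 hours with enzyme, plus no-enzyme and no-donor blanks. Judge the lignin by the fresh set, and retain the hold only if its blank-corrected peak areas are about as large or larger.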